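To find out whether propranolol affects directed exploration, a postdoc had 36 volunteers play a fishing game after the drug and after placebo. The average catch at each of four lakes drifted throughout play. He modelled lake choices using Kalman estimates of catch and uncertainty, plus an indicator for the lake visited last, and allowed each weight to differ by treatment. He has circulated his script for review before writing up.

The main weakness is the last-lake indicator. Players also drift back to lakes visited a few casts earlier, irrespective of catch, and the script can mistake this for dislike of uncertainty. Should propranolol weaken that tendency, a true decline in exploration could look like no effect.

Replace the indicator with a trace H that begins each session at zero. After every cast, move the visited lake's H a fraction α toward 1 and all others the same fraction toward 0. Model the following cast as P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], with μ the expected catch. Estimate treatment shifts hierarchically for β, exploration φ, trace weight ρ and logit α. Fixing α across treatments would let altered memory length leak into φ.

Also try defining U as how many different lakes have been fished since lake i, from 0 to 3, which can rival Kalman uncertainty. Cross-validate the four resulting models per treatment, and check that simulated trace-only effects produce no φ shift.

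Better prediction is likely, but a changed drug conclusion is much less certain, so present every model's estimate.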